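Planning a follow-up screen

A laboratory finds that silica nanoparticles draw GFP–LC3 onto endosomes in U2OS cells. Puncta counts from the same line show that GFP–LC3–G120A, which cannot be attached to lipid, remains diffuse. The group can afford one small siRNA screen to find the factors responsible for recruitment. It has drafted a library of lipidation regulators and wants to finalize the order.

First repeat the treatment with each reporter in ATG5-knockout cells confirmed to lack LC3-II, subtracting each combination's vehicle count. Ordinary U2OS cells contain endogenous lipidated LC3, which may outcompete a mutant that could otherwise reach endosomes. If both reporters are recruited in knockouts, lipidation is dispensable, and the drafted library could miss the recruiting factors. If neither is, although the target endosomes still form, the library is a reasonable choice. Evidence for such masking is limited, and competition is unproven, so let this experiment decide the order.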